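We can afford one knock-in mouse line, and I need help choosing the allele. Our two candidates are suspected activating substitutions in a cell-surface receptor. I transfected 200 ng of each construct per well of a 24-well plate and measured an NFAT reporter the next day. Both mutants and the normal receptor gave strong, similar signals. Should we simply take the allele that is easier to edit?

Hold the mouse order, because these readings cannot rank the alleles. After a day of overexpression, a weaker receptor can reach the same reporter ceiling as a stronger one, concealing a gap of around threefold. This can happen even when the route from membrane to nucleus is indirect.

Repeat with 100 ng each of receptor and reporter plasmid, and harvest about 9 hours after the mix goes on. Alongside, prepare a 24-hour plate with roughly 6, 12, 25, 50, 100 and 200 ng of receptor plasmid. Keep reporter constant and equalize total DNA with neutral plasmid. Merely halving your present dose may leave everything saturated.

For each condition separately, calculate induction over the time-matched neutral control, then each mutant's induction relative to wild type. Rank the alleles only where signals are clearly above control and still respond to dose or time, and verify comparable abundance there by immunoblot.

Favor an allele whose advantage appears early and at low doses, then fades at high doses. The 9-hour suggestion is not broadly validated, so let your own curves confirm the window.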